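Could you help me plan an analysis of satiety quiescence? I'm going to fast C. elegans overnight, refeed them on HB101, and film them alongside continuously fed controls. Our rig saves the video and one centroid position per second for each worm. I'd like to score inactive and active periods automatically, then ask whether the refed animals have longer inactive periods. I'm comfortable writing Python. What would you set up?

I'd set up a hidden Markov model with Student's t emissions. Experience at the bench is that the default Gaussians chop such tracks into states a few seconds long, which would defeat your duration comparison.

1. Flag a reversal (r = 1) whenever successive velocities have a negative dot product. Form x from speed, acceleration magnitude and sideways acceleration, each transformed by asinh(value/scale), with scales near 1 µm/s and 1 µm/s².
2. Code the emission as pʳ(1−p)¹⁻ʳ|C|^(−1/2)(1+q)^(−3), where p is the state's reversal probability, μ its mean, C the covariance and q = (x−μ)ᵀC⁻¹(x−μ). This is t with three degrees of freedom.
3. Hold the switching probability near 1/86,400 per frame and pool C. Fit by forward-backward, growing from one state to at most three, and relax both constraints for one pass after convergence.

Expect bouts of a minute or two. Real brief pauses would be smoothed over, so if those matter, use 1/300 for bouts of about half a minute. Watch the video at the switches to see which state corresponds to stillness, then compare its durations between your groups.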